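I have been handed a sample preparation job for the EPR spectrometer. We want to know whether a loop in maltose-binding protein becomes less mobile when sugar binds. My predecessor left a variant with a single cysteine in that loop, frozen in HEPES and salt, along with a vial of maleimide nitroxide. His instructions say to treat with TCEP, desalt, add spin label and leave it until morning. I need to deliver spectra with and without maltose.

I should confirm on a nonreducing gel that this stock becomes monomeric before I add any spin label. Surface cysteines can pair up in storage, and TCEP does not always separate them. By morning, the maleimide could have reacted with lysines instead. Those nitroxides would give a spectrum, perhaps even one that responds to maltose, and I would wrongly attribute it to the loop.

I will compare untreated protein, TCEP-treated protein and protein given 10 mM DTT for 30 minutes at room temperature. I know of TCEP resistance only from cytochrome b5, so my gel must decide. Whichever treatment clears the band at double the mass goes on the batch, and if neither does, I will adjust concentration and time.

Thorough desalting matters twice here, since DTT consumes maleimide and can reduce the nitroxide. Immediately afterward I will try fivefold label for two hours at room temperature and pH 7.4, with a cysteine-free control, and remove the excess. Before interpreting mobility, I want about one spin per protein and a tryptic tandem mass spectrometry map placing the label only on cysteine.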